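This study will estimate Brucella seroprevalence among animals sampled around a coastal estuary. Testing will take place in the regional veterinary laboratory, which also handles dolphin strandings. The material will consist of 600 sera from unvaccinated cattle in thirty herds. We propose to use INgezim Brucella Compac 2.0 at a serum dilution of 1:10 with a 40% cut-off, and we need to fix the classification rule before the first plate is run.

The dilution is chosen according to the species that supplied the serum. A departure from this kit's instructions is warranted for dolphins, in which the livestock dilutions produce false positives, at a rate near one in fifteen at 1:10 among zoo animals held to be brucellosis-free. Dolphin sera are accordingly tested at 1:20. All sera in this study are bovine, and 1:10 is the manufacturer's specified dilution for cattle. Borrowing the dolphin setting would take the assay outside its instructions and could lose weakly positive cows.

Each plate will carry the kit controls and must meet the manufacturer's acceptance criteria. Optical density (OD) will be recorded at 450 nm and converted to percent inhibition by the expression 100 × [1 − (sample OD / negative control OD)]. Seroprevalence will be given as the proportion of animals testing positive, with a confidence interval that allows for clustering within herds.

All 600 sera will be classified at 1:10 against the 40% cut-off, as proposed.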